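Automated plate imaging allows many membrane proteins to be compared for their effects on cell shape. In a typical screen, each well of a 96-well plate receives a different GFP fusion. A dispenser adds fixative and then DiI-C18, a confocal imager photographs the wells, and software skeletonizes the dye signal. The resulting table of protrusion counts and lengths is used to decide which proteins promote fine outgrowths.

Uniform processing does not guarantee uniform detection. Some membrane proteins induce very narrow tubules that DiI fills incompletely. The software ends each trace where the dye fades, so the wells richest in tubules lose the most, and true hits can appear inactive.

Segmentation should therefore use the fusion protein's fluorescence. Reference wells need the same tag on a non-tubulating surface membrane protein, because soluble GFP shows thin tubules poorly. A screen that requires one common stain can combine red fusions with NBD-C6-sphingomyelin, which labels the distal ends better.

Support for this dye choice is qualitative and limited to one protein. In pilot wells, divide the dye count by the tag count, and divide dye length by tag length for matched tubules. A shortfall from one that exceeds repeat-tracing error calls for another label or further optimization.

Agreement between channels says nothing about fixation, which can erase a protrusion from both. Image the tag in candidate and reference wells before and after adding fixative. If number or length decreases, run the screen live.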